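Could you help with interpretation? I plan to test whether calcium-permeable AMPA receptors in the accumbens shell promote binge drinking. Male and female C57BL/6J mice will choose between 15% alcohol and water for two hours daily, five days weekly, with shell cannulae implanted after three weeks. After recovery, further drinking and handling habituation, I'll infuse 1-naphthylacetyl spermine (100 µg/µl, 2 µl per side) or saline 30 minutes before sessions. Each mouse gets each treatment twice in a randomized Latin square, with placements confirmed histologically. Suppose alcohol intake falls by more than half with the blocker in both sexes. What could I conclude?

Local microinfusion relies on the target being large enough to contain the injection, and on the drug staying dilute enough to be selective. Much of the method was developed in rats, where roughly 0.5 µl per side is usual. A mouse shell is a thin, curved structure of roughly a cubic millimetre. Your 2 µl occupies two cubic millimetres before any diffusion, so it will reach the core and neighbouring regions, and probably the ventricle. Histology will confirm the tip position without showing that spread.

The concentration compounds this. At 100 µg/µl, you are giving 200 µg per side at roughly 0.2 M, whereas slices need only about 100 µM. Even a hundredfold dilution leaves millimolar polyamine, enough to affect NMDA receptors and other channels. As the trihydrochloride, it is also markedly hypertonic, so saline does not control for possible tissue injury.

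Sedation, motor impairment or malaise is consequently a realistic way to halve drinking in both sexes. Unchanged water intake would offer little reassurance, because mice may drink too little water in two hours to reveal a fall.

You could conclude that this infusion reduces alcohol intake, but could not attribute that to calcium-permeable AMPA receptors, the shell or an alcohol-specific process. Check the concentration units first, then use roughly 0.2 to 0.3 µl per side with a dose series extending from well below a microgram to a few micrograms. Add a spread marker, neighbouring-site infusions, and sucrose-drinking and locomotor tests. A selective reduction under those conditions would support your hypothesis.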